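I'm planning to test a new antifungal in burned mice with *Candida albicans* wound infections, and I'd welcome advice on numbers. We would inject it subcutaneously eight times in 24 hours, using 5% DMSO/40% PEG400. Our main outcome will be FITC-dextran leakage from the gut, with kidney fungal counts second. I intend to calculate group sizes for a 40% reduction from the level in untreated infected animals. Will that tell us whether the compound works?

Base both the comparison and the calculation on mice given those eight injections without antifungal, matched for site and volume. With *Pseudomonas aeruginosa* burns, expect repeated doses of this carrier to remove about half the leak, which exceeds your whole target. Whether *Candida* infection responds similarly is an open question.

1. Pilot three infected, drug-free groups receiving carrier, saline on the same regimen, or no injections. Measure leakage with enough mice to resolve an important difference. A culture test cannot substitute.
2. Retain the carrier if differences are clearly minor. Retain it also if saline helps just as much, since fluid is then the probable cause.
3. If the carrier appreciably beats saline, try aqueous sulfobutylether-β-cyclodextrin at 10–20% w/v. It is only a first candidate, so confirm that your antifungal dissolves and repeat the pilot.
4. Calculate numbers from the mean and spread under the carrier you select. A lower baseline leaves a smaller absolute drop to detect.

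If no alternative passes, use as little DMSO/PEG400 as is practical and budget for larger groups.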